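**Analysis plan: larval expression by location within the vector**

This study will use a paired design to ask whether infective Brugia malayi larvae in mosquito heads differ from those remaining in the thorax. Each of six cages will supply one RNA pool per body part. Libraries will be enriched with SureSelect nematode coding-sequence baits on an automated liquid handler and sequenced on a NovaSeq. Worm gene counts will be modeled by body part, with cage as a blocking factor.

Poly(A)-selected RNA will be the default input. Loading total RNA would save a step, but rRNA persists through B. malayi capture and raises the sequencing requirement approximately two- to sixfold.

As results are mixed across laboratories, the lowest-burden pool will first be processed on the liquid handler with and without selection, then sequenced shallowly. Selection will begin with 1,000 ng of RNA, and each hybridization will use 200 ng of library at 65 °C for 24 hours.

Alignment will use a merged host and nematode reference. Multimapping reads will be retained to expose repeated rRNA loci, and genes overlapping those loci will not count as coding. Depth will equal the coding target divided by the product of the nematode-mapped and coding fractions, with saturation confirmed by subsampling the final data.

Poor yield from both inputs will prompt a review of larval abundance, baits and annotation. Total RNA will be used if it meets the target within budget. If rRNA prevents that and selection performs better, all twelve pools will be poly(A)-selected before capture.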